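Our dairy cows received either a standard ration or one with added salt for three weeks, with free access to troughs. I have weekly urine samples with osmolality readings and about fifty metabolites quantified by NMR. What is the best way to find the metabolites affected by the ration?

The usual approach fills gaps with a small constant and divides everything by osmolality. However, if salt-fed cows drink more and their osmolality halves, every constant or background reading falsely doubles.

Check each metabolite before dividing. Confirm that its peaks are quantifiable in the most dilute urine, across both rations and all weeks, leaving nondetects censored. Then graph its uncorrected concentration against osmolality on logarithmic scales, overall and by ration and week. Normalize those with slopes of roughly one, exclude unreliable ones, and study those that stay flat without division.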